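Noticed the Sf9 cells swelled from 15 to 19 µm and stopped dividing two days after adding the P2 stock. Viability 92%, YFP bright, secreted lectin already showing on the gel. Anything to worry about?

No, that is just what a good infection looks like. Infected Sf9 cells stop dividing and swell by a few microns, and bright YFP with 92% viability means they are producing well and are still largely intact.

Check viability daily and keep a little supernatant for a gel. I'd expect to harvest at about 72 hours after infection, or at 96 if the lectin band is still growing and viability remains around 80% or better. Waiting much longer mostly adds proteases and contaminants from lysed cells, so harvest sooner if smaller bands appear.

Pellet the cells gently at about 500 g for ten minutes, then spin the supernatant harder, filter it and keep it cold. If you are purifying on a sugar resin or ordinary nickel resin, exchange the buffer first, since medium components can interfere with either. Note the virus volume, cell density and harvest time, and store the P2 at 4°C in the dark so you can repeat this run.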